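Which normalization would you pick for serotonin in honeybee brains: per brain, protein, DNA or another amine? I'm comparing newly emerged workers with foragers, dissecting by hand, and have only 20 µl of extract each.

I'd report serotonin per brain. It uses none of your 20 µl and avoids a denominator that may itself change between emergence and foraging. Dissect consistently, removing the retina and glands, treating the optic lobes identically and rejecting torn brains before extraction. Count rejects by group, since tissue lost more often at one age can mimic an age effect. An internal standard such as DHBA in the extraction acid will correct for later handling losses.

Protein is the best secondary measure, though it can't reliably correct for a missing region because serotonin is unevenly distributed. Dissolve the leftover pellet in 0.1 M NaOH and run a BCA assay, which costs no extract. Report protein by group too, so an age difference in it isn't mistaken for a serotonin effect.

DNA is only worth the extra work if you need a per-cell estimate. Avoid another amine, because dopamine and octopamine also change with age and task.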